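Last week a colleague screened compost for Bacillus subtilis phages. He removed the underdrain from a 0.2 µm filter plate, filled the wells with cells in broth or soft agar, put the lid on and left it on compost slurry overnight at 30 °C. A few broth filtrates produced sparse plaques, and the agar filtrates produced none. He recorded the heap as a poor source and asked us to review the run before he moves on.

Most people would fetch richer compost, or prop the lid open to aerate the cells and draw more sample upward. New compost leaves the likely fault in place, and ventilation encourages it. Unsealed wells can lose liquid even with their membranes on slurry, and weak broth results alongside blank agar results fit that problem.

He should repeat the same sample with adhesive PCR film rubbed down around each well, avoiding pressure on the membranes and making no air holes. The plate and slurry belong in a lidded tray closed with Parafilm. Phages reach the cells without wicking, and limiting air does not in itself stop enrichment. Breathable film is an unvalidated substitute that could still let liquid escape.

Direct evidence about covers does not extend to Bacillus, so he should also run a reservoir containing a known phage at 10^6 PFU/mL. Well titre divided by reservoir titre should approach one without bacteria and greatly exceed one with them. Only if that control works and the wells keep their starting volume should he judge the heap.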